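This method is for comparing Toxoplasma strains by plaque assay in atovaquone or other mitochondrial inhibitors. The usual endpoint of 5–7 days can score survivors as dead and hide a severalfold difference between strains. In human fibroblasts with 3 μM atovaquone, an RH-derived mutant lacking the mitochondrial DNA repair homolog TgMSH1 looks just like its parent at that point, with empty wells. By day 12, expect about two-thirds of the mutant's drug-free plaque count, against roughly one-sixth of the parent's.

The survivors are probably replicating slowly under the drug, although they may instead lie quiescent until it decays.

When treated wells are empty at days 5–7, keep incubating and fix all strains together at about day 12. One way to set up is to add 500 parasites per well to confluent fibroblasts in 12-well plates and allow 4–5 hours for invasion. Replace the medium with 1.5, 2.0, 2.5 or 3 μM atovaquone or matched solvent, and leave it on until fixation. Inspect spare treated wells at high magnification on days 5–7, since plaque-free cultures can hold clusters of healthy-looking vacuoles. As a precaution against merging plaques, keep solvent wells on separate plates, fix them while countable and report both fixation times.

Fix with 100% methanol, stain with crystal violet and count plaques. Percent survival is 100 × plaques in drug / plaques in solvent. Judge tolerance by higher survival than the parent's, because even the sensitive parent forms some late plaques. Include a complemented strain to test the gene's contribution, and retest survivors from an unfixed well to check for selection of resistant variants.

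Before attributing late plaques to growth under sustained drug, compare a single dose with regularly refreshed drug, including a control refed with equally aged drug medium. Plaques that appear only without fresh drug point to regrowth after decay.

Day 12 also separates this mutant from its parent in 100 μg/ml clopidol, 20 μM antimycin A and 33 ng/ml myxothiazol. It reveals no advantage in pyrimethamine or clindamycin, which makes them useful specificity controls. For other repair mutants, parasite backgrounds or host cells, keep an extra treated plate to day 12 as a cheap precaution, and confirm the timing before committing to a large screen.

The usual endpoint is right for strains that form plaques promptly in drug, as atovaquone-adapted lines can. Otherwise, default to day 12, and score a strain as sensitive if its survival then is no higher than the sensitive parent's.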